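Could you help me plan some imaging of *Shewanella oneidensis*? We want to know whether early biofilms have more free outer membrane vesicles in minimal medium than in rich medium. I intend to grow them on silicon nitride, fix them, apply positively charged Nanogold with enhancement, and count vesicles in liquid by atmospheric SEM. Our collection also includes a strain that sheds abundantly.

Your counts will come from objects near the window that stain well enough to recognize. In *Flavobacterium johnsoniae*, enhanced gold reveals cells but leaves vesicles indistinct until modified NCMIR counterstaining is added. That isn't established for *Shewanella*, so begin with paired dishes of your abundant shedder.

Gold-label and enhance both. Wash one, plus a medium-only blank, in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. In a hood at room temperature, with double-distilled water rinses between stains, give these 20 minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer. Follow with 20 minutes of filtered 1% thiocarbohydrazide, 30 minutes of 2% aqueous osmium tetroxide, 2% uranyl acetate overnight at 4 °C, and 2 minutes of 0.4% lead citrate. View everything in glucose solution.

Should the blank contain particles, or neither culture show vesicles, use negative-stain TEM. If only the counterstained culture shows them and the blank is clean, counterstain all your biofilms and count per cell and per area.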